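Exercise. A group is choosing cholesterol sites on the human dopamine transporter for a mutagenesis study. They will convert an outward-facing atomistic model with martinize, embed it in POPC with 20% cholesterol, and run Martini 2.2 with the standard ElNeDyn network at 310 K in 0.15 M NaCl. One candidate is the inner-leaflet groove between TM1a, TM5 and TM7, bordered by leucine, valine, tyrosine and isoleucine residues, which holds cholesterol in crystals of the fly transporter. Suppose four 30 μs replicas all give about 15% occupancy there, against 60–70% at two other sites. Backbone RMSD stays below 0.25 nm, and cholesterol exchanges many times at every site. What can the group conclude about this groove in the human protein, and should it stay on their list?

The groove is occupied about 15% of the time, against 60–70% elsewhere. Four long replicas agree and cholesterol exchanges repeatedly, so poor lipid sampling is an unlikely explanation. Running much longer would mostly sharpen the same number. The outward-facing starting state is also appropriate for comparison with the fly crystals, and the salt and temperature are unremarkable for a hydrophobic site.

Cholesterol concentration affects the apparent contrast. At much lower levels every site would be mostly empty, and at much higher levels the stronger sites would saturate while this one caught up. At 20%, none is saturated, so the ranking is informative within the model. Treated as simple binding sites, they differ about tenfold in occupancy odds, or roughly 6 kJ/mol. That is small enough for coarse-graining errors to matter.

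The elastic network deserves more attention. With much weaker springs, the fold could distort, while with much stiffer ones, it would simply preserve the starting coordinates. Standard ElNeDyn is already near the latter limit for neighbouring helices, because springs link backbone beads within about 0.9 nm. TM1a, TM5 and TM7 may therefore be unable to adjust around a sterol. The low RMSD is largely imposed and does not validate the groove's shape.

The side chains may have the opposite problem of too much freedom, since the springs do not attach to them. Would the results look any different if one had rotated out of place? The backbone would remain steady, cholesterol would come and go, and replicas using the same force field would agree. All the reassuring observations would survive while the runs measured a remodelled pocket.

Tyrosine is the strongest suspect here, because its ring reaches furthest and could move from the protein interior into the space where a sterol lies. Obstruction would lower occupancy, although an exposed ring could also offer new contacts. I therefore regard this as a risk whose effect has to be measured.

The group should keep the groove and treat its apparent weakness as unestablished. Their next step is to overlay frames from each replica on the atomistic model and inspect the orientation of every lining residue. If the tyrosine has abandoned an inward position, they should restart with it held there for the whole simulation and recompute occupancy. Only a groove with its lining preserved can fairly be ranked against the other two. I am confident that dropping it now would be unjustified, though human binding is still unproven.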